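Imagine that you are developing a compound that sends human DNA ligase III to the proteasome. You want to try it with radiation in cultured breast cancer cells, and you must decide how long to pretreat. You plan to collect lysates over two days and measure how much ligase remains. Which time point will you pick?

Most people wait for the band to vanish, but a band cannot establish activity. In chicken cells after conditional deletion, extract ligation collapses while the band remains. Laboratories differ on this, and for a degrader in human cells you should presume neither agreement nor disagreement. So blot each extract and test its ability to join linear plasmid, against dilutions of untreated extract. Add purified ligase to inactive samples, and track apoptosis. Then irradiate at the earliest time when joining has collapsed, the add-back restores it and the cells are still healthy.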